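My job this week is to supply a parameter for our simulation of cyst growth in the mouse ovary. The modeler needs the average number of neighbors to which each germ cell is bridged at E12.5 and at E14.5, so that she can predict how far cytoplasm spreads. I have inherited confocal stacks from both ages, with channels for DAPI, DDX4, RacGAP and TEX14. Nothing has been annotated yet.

Most people would start by counting double-positive rings, since that feels rigorous. But TEX14 arrives gradually, marking roughly half of E12.5 bridges and around 90% at E14.5. That rule would halve my early value and build a false gain in connectivity into the simulation.

I will instead count RacGAP bridges between germ cells (B) with TEX14 hidden, count germ cells (N) in the same volume, and send her 2B/N. I will measure the TEX14-positive fraction separately as maturity, since those percentages are only provisional. I will also warn her that staining cannot establish that RacGAP-only rings are open.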